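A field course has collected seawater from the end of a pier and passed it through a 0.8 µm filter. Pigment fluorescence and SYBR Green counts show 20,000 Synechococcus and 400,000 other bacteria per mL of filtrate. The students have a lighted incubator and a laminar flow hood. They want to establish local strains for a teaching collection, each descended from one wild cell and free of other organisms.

Grow the cells in fully dried spots on a membrane above living helper bacteria.

**1. How should the students prepare the plates?**

Grow Alteromonas to mid-exponential phase in marine broth. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour 15–20 mL per dish and cool for at least ten minutes.

Dilute the sample to 500, 250, and 125 Synechococcus/mL. Place a 47 mm, 0.2 µm polyethersulfone filter on each plate and immediately add twelve 10 µL spots. Dry them completely in the hood for 30–60 minutes. Seal and incubate upright at light and temperature suited to the site, avoiding heat from below. Include separate undiluted spots and pour plates as controls. Allow four to six weeks for single colonies.

**2. Why not simply dilute in liquid or use pour plates?**

Isolated cells often need heterotrophs, so liquid dilution recovers few. Pour-plate colonies often remain contaminated, probably because bacteria swim to them. The membrane admits chemical support while holding helpers back, and drying stops contaminants from swimming on top.

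**3. Which colonies can be trusted?**

The lowest input is λ = 1.25 cells per spot. A matching colony average, with exp(−λ), or 29%, of spots empty, supports single-cell origin. Much poorer recovery leaves it uncertain.

Pick many separate colonies from the most dilute spots into 200 µL of medium. Transfer 20 µL into 180 µL of marine broth and reject any that cloud it within three days. Check the rest for SYBR-stained cells lacking chlorophyll, repeating after scale-up.

With twenty heterotrophs per target cell, virtually no spot starts clean. Coastal water can yield colonies directly, but evidence is limited, so expect to passage isolates until heterotrophs are below 50%, ideally 10%, and replate. If only controls grow, change helpers.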